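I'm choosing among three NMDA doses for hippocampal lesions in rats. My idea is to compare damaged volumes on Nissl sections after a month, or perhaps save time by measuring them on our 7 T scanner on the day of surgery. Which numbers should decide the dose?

Use volumes from NeuN staining: summed NeuN-free areas times section spacing. In rat midline thalamus, one-hour T2 brightness identifies successful infusions but overshoots final size about fivefold, and erratically, while low-power cresyl violet gives around half the NeuN figure. Anticipate similar biases in hippocampus, though even labs differ on this. Image initial NMDA and vehicle rats at one and 24 hours, and compare both stains blind on neighbouring sections. Let scans flag failures only once a cutoff holds in fresh animals, and pick your dose from NeuN.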